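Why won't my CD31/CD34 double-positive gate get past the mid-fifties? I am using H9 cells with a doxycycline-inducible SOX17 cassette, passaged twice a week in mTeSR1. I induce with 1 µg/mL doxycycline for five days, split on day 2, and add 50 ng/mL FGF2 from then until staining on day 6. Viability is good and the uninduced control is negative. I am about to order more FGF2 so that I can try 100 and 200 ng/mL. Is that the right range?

That sort of plateau can arise when a sound induction acts on stem cells whose previous growth conditions left them less ready to convert. Yours come from mTeSR1, which contains albumin. Cells given several passages in albumin-free E8 can reach about 90% double-positive, although the ingredient responsible has not been identified.

Hold off on the order. FGF2 gives little further benefit above 25 ng/mL, and your doxycycline is already sufficient.

Instead, put one flask into E8 for about three passages, treating that number as a starting guess, and leave a sister flask in mTeSR1. Then run your existing protocol on both, with the same day 2 seeding density. Add a no-FGF2 control to your uninduced one. Stain both for CD31 with CD34, plus VE-cadherin, on matching days from 5 to 8, so that slower conversion is not mistaken for poorer conversion.

This effect has been shown in just one line in one lab, so repeat the pairing to see whether it holds for you. If it does, freeze an E8-adapted bank and work from that.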